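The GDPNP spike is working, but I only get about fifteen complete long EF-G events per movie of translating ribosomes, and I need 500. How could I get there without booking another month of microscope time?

I would first put more ribosomes in each movie. Use the full camera chip and raise the density until spots almost overlap, then move to a fresh field for each movie. Tripling the yield cuts the job from about 34 movies to 12.

If many long events bleach or outlast the recording, lower the power and use slower frames, perhaps 200 to 500 ms if the dwells last many seconds. Include truncated events as censored data in a survival fit, which also removes the bias of keeping only complete ones.

You can also try doubling the GDPNP fraction at constant total nucleotide. Expect longer stalls as well as more of them, probably because bound EF-G escapes by exchanging GDPNP for GTP, and rebinding analog delays that. More will bleach or be cut off, so choose the ratio by complete long events per movie. Collect all 500 at that ratio and report it with the lifetime.

Even at fifteen per movie, 34 ten-minute movies take under six hours of acquisition, so a few days with several channels prepared beforehand should do it.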